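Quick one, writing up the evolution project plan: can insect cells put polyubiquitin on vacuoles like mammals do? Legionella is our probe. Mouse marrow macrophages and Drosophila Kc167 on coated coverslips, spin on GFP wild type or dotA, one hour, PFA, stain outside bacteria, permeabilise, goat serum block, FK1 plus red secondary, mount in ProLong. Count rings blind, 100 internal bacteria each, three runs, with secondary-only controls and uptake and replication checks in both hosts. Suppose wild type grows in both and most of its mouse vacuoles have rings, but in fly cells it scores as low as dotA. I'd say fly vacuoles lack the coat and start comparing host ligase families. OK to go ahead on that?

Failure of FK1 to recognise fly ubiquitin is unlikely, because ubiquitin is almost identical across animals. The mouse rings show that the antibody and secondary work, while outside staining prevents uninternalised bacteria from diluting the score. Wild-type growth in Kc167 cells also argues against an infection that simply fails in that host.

Would a coat be visible in a fly cell if it were there? The only positive control is in mouse cells. FK1 binds polyubiquitin throughout the cell, and a ring is counted only when it outshines its surroundings. If Kc167 cytosol stains much more brightly, coated and bare vacuoles could look alike, putting wild type level with dotA. Secondary-only controls would miss this because the background comes from FK1 itself. Evidence for such masking is mixed between labs and thin for Kc167, so it needs checking in these cells.

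The ligase comparison should wait. First image both hosts at identical, unsaturated settings and ask whether the extra brightness of a mouse ring would show against fly cytosol. If it would not, break both cell types gently without detergent, with a deubiquitinase inhibitor present, and stain vacuoles from the postnuclear supernatant, keeping dotA as the negative control. Rings appearing after isolation would point to masking. Only vacuoles that stay bare against a dim background would justify pursuing a host difference.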